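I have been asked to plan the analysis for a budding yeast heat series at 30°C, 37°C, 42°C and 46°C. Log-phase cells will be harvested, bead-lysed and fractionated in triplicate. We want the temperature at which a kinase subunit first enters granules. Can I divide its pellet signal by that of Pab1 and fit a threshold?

That division assumes that target and reference survive separation equally well. Yet separations break feeble contacts first, as when gel filtration dilutes and parts two charge-bound proteins, which then seem not to interact.

My subunit could be the partner that slips away. Mild-heat foci can lose a protein during fractionation, probably through lability, while Pab1 still sediments. My threshold would come out too hot, marking where the association becomes sturdy.

So the analysis needs a crosslinked series too. Straight after stress, half of each culture will get 1% formaldehyde for an hour on ice, then 0.1 M glycine, as starting conditions. I will compare each protein's pellet-to-supernatant ratio with its identically processed 30°C control, and count foci. Where foci accompany enrichment only after fixation, I will report probable labile recruitment.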